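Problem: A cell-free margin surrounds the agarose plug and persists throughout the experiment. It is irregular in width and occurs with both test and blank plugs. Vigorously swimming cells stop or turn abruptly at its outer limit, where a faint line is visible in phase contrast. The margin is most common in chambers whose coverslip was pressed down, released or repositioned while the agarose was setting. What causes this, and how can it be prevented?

The margin is most likely a thin skirt of agarose. Pressing or sliding the coverslip spreads the molten drop, and when the pressure is released, the bulk draws back and leaves partly set gel behind. The faint line is the true gel edge, which the cells cannot swim through. Its presence around blanks argues against repulsion by the test compound.

To confirm this, add roughly 1 µm fluorescent beads to an affected chamber. Beads stopping at the same line demonstrate a physical barrier. Focus from one glass surface to the other, since a skirt may occupy only part of the depth. If beads enter freely at the height where cells turn, check for a repellent common to both plugs by using fresh agarose made up in the cell suspension buffer.

To prevent the skirt:

- Fix the chamber height with spacers, such as coverslip strips or double-sided tape, before adding agarose.
- Use a small drop, typically 5 to 10 µl of 2% agarose, and reduce the volume for shallow chambers.
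- Have the coverslip ready and lower it immediately in one movement. Do not press, lift or slide it afterwards, and remake the chamber if it lands badly.
- Leave the chamber undisturbed in a humid box for 5 to 10 minutes, or until fully set, then add cells gently from the side.
- If the drop starts setting before it is covered, warm the slide or use low-melting-point agarose held at about 40 °C, allowing longer for it to set.

Inspect each plug in phase contrast before loading and reject any with a second outline. If skirts persist, cast a sheet at the spacer thickness and punch out discs instead.

Existing recordings may still be usable if distances are measured from the outer line. Exclude sectors where that line is unclear or the skirt is very wide, applying the same rule to test and blank plugs.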